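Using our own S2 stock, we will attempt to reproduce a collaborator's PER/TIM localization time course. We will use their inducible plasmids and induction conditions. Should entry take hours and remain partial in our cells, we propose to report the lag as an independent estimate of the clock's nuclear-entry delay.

S2 sublines differ in how well they import PER and TIM. Added importin α1 hastens and improves entry in one slow subline, yet extra importin α1 leaves fly period unaltered, so our lag need not represent clock timing.

We will co-transfect constitutive, full-length importin α1 or matched empty vector, then score localization blind in at least 100 cells per condition, two, four and eight hours after induction. Without an effect, we will drop importin. If entry improves, whether or not a natural shortage is responsible, we will present both curves and report the lag as importin-sensitive.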